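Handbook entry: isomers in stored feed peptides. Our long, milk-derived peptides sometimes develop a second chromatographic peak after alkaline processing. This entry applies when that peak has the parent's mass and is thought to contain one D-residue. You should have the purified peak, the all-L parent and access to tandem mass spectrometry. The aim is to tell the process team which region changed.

1. Compare precursor charges using a known central epimer, because each sequence needs validation. Do not default to the lower charge for its reduced proton mobility, since even a complete ladder can lack site information.
2. Acquire replicate HCD spectra of unknown and parent at the charge that reveals the known site.
3. Divide intensities by the matched-fragment sum to remove loading differences, then subtract the parent's values.
4. Find the largest significant y²⁺ increase. That cleavage typically lies one or two bonds C-terminal to the D-residue.
5. Record flat profiles as inconclusive, because only central sites are known to respond.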